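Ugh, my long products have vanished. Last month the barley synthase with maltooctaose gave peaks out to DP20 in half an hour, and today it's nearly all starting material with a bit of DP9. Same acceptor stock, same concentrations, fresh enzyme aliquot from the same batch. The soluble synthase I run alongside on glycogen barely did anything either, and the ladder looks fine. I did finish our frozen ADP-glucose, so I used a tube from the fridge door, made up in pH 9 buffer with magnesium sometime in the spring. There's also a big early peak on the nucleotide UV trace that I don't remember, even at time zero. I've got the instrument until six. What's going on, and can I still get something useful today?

Your ADP-glucose has almost certainly decomposed. At alkaline pH with magnesium, it breaks down to AMP and glucose 1,2-cyclic phosphate, and months in the fridge is ample time. That explains both enzymes failing, and the early UV peak is probably AMP.

You can still get data today if you can find powder or borrow a frozen aliquot. Dissolve powder in cold water or neutral buffer without magnesium, and check the concentration at 259 nm (15.4 per mM per cm). Absorbance alone won't expose the bad tube, because AMP absorbs just as well, so inject old and new stocks, plus AMP if you have it.

Meanwhile, set up the barley reaction with new donor, old donor and no donor, plus the glycogen control with new donor. Sample at 0, 10 and 30 minutes, and inject the 30 minute new-donor sample first. If DP20 is back, you're done troubleshooting. If both enzymes still fail, remake the shared buffer. Anything you can't inject by six can be quenched and frozen.

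If there's no good donor nearby, confirm the breakdown on the UV trace, run your standards and order more. Adding extra old stock won't give trustworthy rates. Keep the replacement in single-use aliquots near pH 7 at −20 °C or below, and add magnesium only in the reaction.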